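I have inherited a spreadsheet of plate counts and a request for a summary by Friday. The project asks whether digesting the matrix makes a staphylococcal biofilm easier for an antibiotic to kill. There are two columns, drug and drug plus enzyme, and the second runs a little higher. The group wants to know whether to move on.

These numbers come from breaking a biofilm into fragments and letting each viable fragment become a colony. Routine homogenizing leaves some staphylococci stuck together. If the enzyme frees them, the second column could rise even while more cells die.

I therefore need enzyme-only and vehicle groups, with washes counted, to see whether digestion itself lifts counts. I also need to look at what gets plated. If fragment sizes differ, I will wash out the drug, gently disperse everything until they match, and recount. Friday's summary will say that benefit remains unresolved.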